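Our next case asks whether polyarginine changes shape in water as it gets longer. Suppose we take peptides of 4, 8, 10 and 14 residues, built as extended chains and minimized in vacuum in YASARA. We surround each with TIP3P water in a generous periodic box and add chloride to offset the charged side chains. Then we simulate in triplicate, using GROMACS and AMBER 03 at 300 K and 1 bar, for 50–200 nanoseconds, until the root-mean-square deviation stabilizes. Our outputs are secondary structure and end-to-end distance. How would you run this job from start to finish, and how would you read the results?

Let's follow the peptide through each step. Vacuum minimization leaves its charges unscreened, but it only relaxes local geometry, which water soon rearranges. Could the extended start trap us? That would require a stable fold behind a slow barrier. Backbone angles here change over roughly picoseconds to nanoseconds, and short, highly charged chains have little reason to hold a stable helix. Full helix formation can take as long as our runs, so the 14-mer's exact helical fraction will be uncertain, but a hidden dominant helix is unlikely. An extra run from a helical start checks that cheaply.

Chloride also screens charges and pairs with guanidinium. However, 14 ions in an 8 nm cube amount to roughly 45 mM, too little to make collapse likely. The force field has its own influence, since AMBER 03 tends to favour helices. That could add a few transient turns, so we would confirm any marked helicity with another force field.

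To run the job, we choose the same termini throughout, rebuild hydrogens in GROMACS, solvate with at least 1.2 nm of clearance, neutralize and minimize again. We equilibrate at constant volume and then constant pressure, using particle-mesh Ewald, constrained bonds to hydrogen and 2 fs steps. We run the triplicates with independent velocities, discard the initial relaxation and make molecules whole before analysis. Flexible chains keep fluctuating, so alongside the RMSD plateau we check that the distance distributions have settled. We also inspect backbone angles, because secondary-structure assignments often label polyproline II as coil.

We should expect mostly expanded, flexible coil with polyproline II character at every length, and occasional turns or short helices in the longer chains. Mean end-to-end distance should rise from roughly 1 nm to roughly 3 nm. We would read that smooth increase as ordinary chain growth, with no sharp change of shape.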